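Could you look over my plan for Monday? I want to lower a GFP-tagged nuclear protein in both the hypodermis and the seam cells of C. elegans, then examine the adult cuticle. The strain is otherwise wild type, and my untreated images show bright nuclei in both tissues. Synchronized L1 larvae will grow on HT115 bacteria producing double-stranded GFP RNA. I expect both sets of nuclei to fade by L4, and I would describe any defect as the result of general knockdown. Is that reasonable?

Yes, go ahead. Expecting both tissues to fade can mislead you when the RNA is made inside just one of them. An intron-spaced hairpin expressed from the hypodermal dpy-7syn1 promoter, for example, can leave the seam bright despite intact systemic RNAi. Labs report mixed results on spread from transgenes, so such designs need their own reporter checks.

Your RNA comes from the food. It is taken up through the intestine and distributed around the body, and both epidermal tissues can respond. No tissue-specific promoter limits delivery, so standard feeding practice applies.

1. Put L1 larvae from one batch on induced GFP RNAi bacteria and on empty-vector bacteria, at the same temperature.
2. At L4, choose an unsaturated exposure for each tissue using the empty-vector animals.
3. Photograph treated animals with those settings, and confirm the loss in each tissue, since feeding efficiency varies.
4. Compare adult cuticles between the two groups.

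Report any defect as a consequence of general knockdown, just as you proposed, without assigning it to a particular tissue.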